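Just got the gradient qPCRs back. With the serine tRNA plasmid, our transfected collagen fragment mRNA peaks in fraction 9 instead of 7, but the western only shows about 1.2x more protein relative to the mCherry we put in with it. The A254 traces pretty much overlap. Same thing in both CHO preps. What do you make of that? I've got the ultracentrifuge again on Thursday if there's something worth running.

I would first check whether the tRNA is raising mCherry too, since 1.2-fold only tells you how much more collagen responded than mCherry did. Supplying a scarce tRNA can boost even a codon-optimised reporter that nearly lacks the matching codon, possibly through wobble decoding. That may or may not hold for your serine tRNA in CHO, so requantify both bands separately against total protein or a stable endogenous protein.

The increase in ribosome loading is probably real. The shift appeared in both preps, and the overlapping traces argue against a global change. It isn't necessarily at odds with the western, since two fractions may represent only a few ribosomes, and a western struggles to distinguish 1.2-fold from either 1.5-fold or no change. However, faster elongation alone should move an mRNA lighter, so this may not be simply relief of slow serine codons.

If mCherry is flat and output really lags behind loading, I would suspect that the extra protein is being secreted or degraded, both common with collagen fragments. The other possibility is that ribosomes are moving more slowly or queuing at another bottleneck, such as proline and glycine runs.

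Before Thursday, run mCherry and a housekeeping transcript on your existing fractions, plotting each as a percentage of its total and aligning fractions to the A254 peaks. If everything moves by two fractions, suspect collection. If only collagen moves, it's specific. If collagen and mCherry move but the housekeeper stays put, both are probably responding, so stop dividing by mCherry and confirm by titrating the tRNA against mCherry alone. Blot the medium too if the fragment has a signal peptide.

If the shift holds up and output still lags, use Thursday for a harringtonine run-off. With six buckets, run tRNA and empty vector at 0, 2 and 5 minutes after adding 2 µg/mL harringtonine, using shorter times for a coding sequence under about 1 kb. Stop with 100 µg/mL cycloheximide, chill immediately, and add an equal RNA spike to each fraction before extraction. If collagen mRNA clears the heavy fractions at least as fast with tRNA, the extra ribosomes are probably productive. If it lingers, that suggests slow elongation or a non-ribosomal complex, which an EDTA-treated lysate would help distinguish, so freeze some spare.

If run-off looks normal and the medium doesn't explain the gap, try four hours of 10 µM MG132 or 100 nM bafilomycin to look for degradation.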